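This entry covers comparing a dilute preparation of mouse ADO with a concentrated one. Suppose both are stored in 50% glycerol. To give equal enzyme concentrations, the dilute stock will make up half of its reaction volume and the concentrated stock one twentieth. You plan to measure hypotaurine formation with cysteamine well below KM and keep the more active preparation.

A measured ADO rate reflects the glycerol in the tube as well as the quality of the protein. These reactions would contain 25% and 2.5%. The first level roughly doubles catalytic efficiency with cysteamine, while the second does little, so identical enzyme would look about twice as good from the dilute stock.

To prevent this, calculate the carryover as stock percentage × stock volume ÷ reaction volume, then bring both reactions to one final level. For high activity, choose 55% (v/v) in 20 mM HEPES and 50 mM NaCl, pH 8, at 25 °C. Though viscous, this medium gives about seven times the plain-buffer rate at low substrate and 2.5 times at saturation. Do not even out the viscosity with sucrose, PEG-200 or bovine serum albumin, all of which inhibit.

For 200 µL reactions, add 60 µL of glycerol with the dilute stock and 105 µL with the concentrated one. Take triplicate initial rates, with enzyme-free blanks and hypotaurine standards in the same medium. Choose between the preparations on their rates at 55%.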